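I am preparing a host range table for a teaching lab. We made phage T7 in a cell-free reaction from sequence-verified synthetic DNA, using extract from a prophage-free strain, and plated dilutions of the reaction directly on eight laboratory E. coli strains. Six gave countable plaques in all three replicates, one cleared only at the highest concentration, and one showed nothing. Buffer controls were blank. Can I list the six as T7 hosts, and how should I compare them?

Calculate the efficiency of plating for each of the six, and list them as T7 hosts. The titer in PFU per mL is the plaque count divided by the product of the volume plated in mL and the dilution, expressed as a fraction. Divide each strain's titer by the titer on your reference strain in the same replicate, then report the mean and spread.

A host table can mislead when the stock was picked from an environmental sample or grown on a host carrying prophages. A second phage may then persist through repeated plaque purification and contribute hosts of its own. Your particles came from one defined DNA in a prophage-free extract and went straight onto the test lawns, so neither route applies. You need no further sequencing or microscopy for this table.

Record the seventh strain as showing clearing without individual plaques, since concentrated material can damage a lawn without phage replication. Record the eighth as giving no detectable plaques, and state the detection limit.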